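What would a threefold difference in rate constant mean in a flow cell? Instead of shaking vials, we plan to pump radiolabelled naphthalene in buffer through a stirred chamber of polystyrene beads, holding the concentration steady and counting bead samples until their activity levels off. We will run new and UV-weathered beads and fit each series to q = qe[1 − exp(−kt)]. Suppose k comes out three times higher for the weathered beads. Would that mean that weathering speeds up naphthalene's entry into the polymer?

Best answer: Not by itself. A difference that large can reverse when the same data are fitted another way.

Organics entering polystyrene commonly show a fast early rise followed by slower uptake, and a flow cell does nothing to change that. Your equation starts at zero and has one constant to cover both timescales. Its k is then often about twice the value from a model that separates the phases, and sometimes ten times. The gap need not be equal for new and weathered beads, so it may not cancel in your ratio.

Sample closely at the start, make sure both curves really approach a plateau, and use a concentration at which sorption is linear. Without a plateau, k and qe can differ between models by orders of magnitude. Then treat each series as follows.

First, fit q = qe − (qe − q0)exp(−kt), letting the intercept q0 float and deleting the (0,0) point. You need both changes, because keeping the origin leaves most of a large gap. A sizeable q0 with a lower k signals blended phases. This is a partial cure, usually coming within about twofold of the next fit.

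Second, even if q0 is small, integrate this equation numerically from q(0) = 0 and fit it:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Here r0 is the initial uptake rate, τ is the relaxation time of the early transient, and qe is equilibrium uptake. Expect a closer fit, though with two extra parameters that alone proves neither a mechanism nor the true k.

Third, compare early and late residuals and try several starting values. Give the range wherever the data cannot separate the models.

If both refits barely move k and neither fits clearly better, keep your original values. Otherwise, report the fast and slow phases separately. Claim that weathering speeds uptake only if the weathered beads stay ahead under both refits.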